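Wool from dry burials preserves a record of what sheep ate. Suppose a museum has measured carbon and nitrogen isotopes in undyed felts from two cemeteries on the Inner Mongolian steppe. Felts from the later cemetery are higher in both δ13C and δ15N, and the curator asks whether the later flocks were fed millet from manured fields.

First subtract the δ15N rise that wild grazing could produce: D × (f2 − f1), where f is each flock's C4 fraction, estimated from δ13C, and D is wild C4 minus wild C3 δ15N. Unmanured C4 herbs can exceed their C3 neighbours, so eating them can lift both isotope values. In semi-arid northern China, try D = 2.3‰ and test 1–5‰ for species differences. Only a clearly positive remainder makes manure a candidate. Evidence for the offset is mixed, so also try zero and negative values, and check local plants growing together.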